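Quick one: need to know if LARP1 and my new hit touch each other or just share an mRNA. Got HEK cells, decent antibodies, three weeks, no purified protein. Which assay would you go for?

I'd do a co-IP with and without RNase, in both directions. It fits your time and reagents and tests whether RNA holds the pair together, although survival after RNase still allows a bridging protein or shielded RNA.

Use one 10 to 15 cm dish per condition. Lyse without crosslinking in 50 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40, with EDTA-free protease inhibitors and phosphatase inhibitors. Split the lysate, giving one half RNase inhibitor and the other RNase A at 50 µg/mL plus Benzonase at 250 U/mL. RNase A alone cuts poly(A) poorly, which matters for LARP1. Incubate both for 20 minutes at room temperature, spin, and IP about 1 mg with 2 to 5 µg antibody for two hours at 4°C.

Include an IgG control, check digestion on extracted RNA, and blot the inputs after spinning, since RNase can precipitate RNA-binding proteins and mimic a lost interaction. Don't use PABPC1 as your RNase-sensitive control, because it also binds LARP1 directly.

If the hit disappears, the association is RNA-dependent, most simply through a shared transcript. If it stays, digest at 450 and 600 mM NaCl too, each with a no-RNase control, since some mRNPs seem to shield their RNA until salt loosens them. Swap Benzonase, which high salt inhibits, for RNase I. Loss only with RNase points to a protected RNA bridge, while loss with salt alone says nothing about RNA, so try less salt. If RNase still doesn't release it, spend the remaining time testing contact:

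- My first choice would be to translate both proteins in vitro, one tagged, and repeat the pull-down with nuclease. This needs no purification, though reticulocyte lysate contains PABP, so coexpression in E. coli is stronger evidence if the proteins or their domains are soluble.
- If AlphaFold predicts a convincing interface, mutate it and repeat the co-IP. Losing the hit while retaining other partners supports direct binding.
- If the co-IP is too weak to interpret, try 0.5 to 1 mM DSP on the cells for 30 minutes, quench with Tris, then lyse and digest.

Skip proximity ligation and BioID, since neighbors on one mRNA can score positive in both. Order any constructs now so they arrive by week two.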